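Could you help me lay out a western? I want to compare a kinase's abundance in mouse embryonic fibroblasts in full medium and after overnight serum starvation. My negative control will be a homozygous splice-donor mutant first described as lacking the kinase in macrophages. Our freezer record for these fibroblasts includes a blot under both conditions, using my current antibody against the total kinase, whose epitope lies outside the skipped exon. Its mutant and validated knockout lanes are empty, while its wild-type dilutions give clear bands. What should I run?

Your mutant is a suitable negative control, and this can be a routine western.

Splice mutants cause trouble when a blank from one setting is assumed to carry over to another. A mouse allele reported to give no protein in macrophages can still give a band in embryonic fibroblasts. Your freezer record, however, covers your own cells, both conditions and your antibody, with a working positive control. You should expect empty mutant lanes again.

1. Plate wild-type and mutant fibroblasts at matched density and similar passage, since crowding and culture age can affect protein levels. Prepare at least three independent replicates.

2. Keep one dish of each genotype in full medium, and starve its partner overnight for the time given in the record.

3. Rinse with cold phosphate-buffered saline, lyse on ice with protease inhibitors, and measure the protein concentrations.

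4. Load equal amounts of protein, keeping all four samples from a replicate on the same gel. Add a few twofold dilutions of wild-type lysate so that you can tell whether the signal is proportional to the amount loaded.

5. Transfer, then stain and image the membrane to measure loading in each lane.

6. Block and probe with your current antibody at its established dilution. Choose an exposure that leaves the strongest band unsaturated.

7. Subtract local background from each kinase band and divide by that lane's loading signal. Calculate the ratio of starved to fed wild-type cells for each replicate, and report the ratios with their spread.

8. Show the mutant lanes in the figure, giving the faintest visible wild-type dilution as your detection limit.

A different antibody, cell type or treatment would call for a fresh check against the knockout. You are changing none of these, so go ahead with the splice mutant you have.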